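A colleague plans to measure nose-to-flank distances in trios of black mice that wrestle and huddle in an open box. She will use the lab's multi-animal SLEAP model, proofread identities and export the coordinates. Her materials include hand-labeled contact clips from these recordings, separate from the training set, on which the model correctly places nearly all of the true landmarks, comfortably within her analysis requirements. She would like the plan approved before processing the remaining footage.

Judge the tracker on held-out contact scenes, dividing correct points by all true points. That is the deciding check, because a score based only on predicted points can look excellent while much of a huddle goes unreported. Her validation uses the right scenes and the right denominator, and the model meets her needs.

A change would be worth trying if many landmarks vanished during contact, as happens when multi-animal DeepLabCut follows crowded, similar mice. For a fixed group in full view, the remedy there is to draw corrected identity markers on the footage and train a single-animal DeepLabCut project with EfficientNet_b0, naming each mouse's body parts separately.

She has very few missing points to recover. That workflow also doesn't always beat multi-animal SLEAP, and it sometimes adds misplaced points, which would distort her distances. Moving to SLEAP's own single-animal mode doesn't reliably help either.

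She should report misplacements and identity errors separately alongside her score and retain the proofreading step. The plan is approved with her existing SLEAP model.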